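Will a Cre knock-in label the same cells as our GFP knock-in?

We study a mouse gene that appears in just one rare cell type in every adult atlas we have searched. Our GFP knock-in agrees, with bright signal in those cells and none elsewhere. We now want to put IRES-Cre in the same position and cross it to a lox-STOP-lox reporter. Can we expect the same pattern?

Best answer: Your data cannot tell you yet. GFP shows recent expression, whereas Cre leaves a DNA change that every daughter cell inherits. A short burst in an early embryo can mark the entire mouse and leave no trace in your adult GFP sections.

Tnfrsf17 (BCMA) behaves this way. Its direct reporter is confined to antibody-secreting cells, yet constitutive BCMA-Cre labels the whole body, probably because the gene is briefly transcribed in 4- to 8-cell embryos.

Look up your gene in oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae and blastocysts, then through implantation and the days just after. Read each stage separately, since a negative blastocyst excludes neither an earlier nor a later burst.

If you find transcripts, plan for widespread or mosaic labeling, although no threshold for recombination is established. Keep GFP for labeling, and consider adult-induced CreERT2, with uninduced controls, for tracing or deletion.

Whatever you build, compare blood and several organs from the first reporter litter with those of Cre-negative reporter littermates before expanding the colony.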